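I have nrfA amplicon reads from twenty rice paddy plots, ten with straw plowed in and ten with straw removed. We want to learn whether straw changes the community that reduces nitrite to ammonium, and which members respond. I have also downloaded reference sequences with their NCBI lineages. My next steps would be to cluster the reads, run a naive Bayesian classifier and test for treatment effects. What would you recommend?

Clades of nrfA cut across phyla, so similar references often carry unrelated names. With plain lineages, classifier votes scatter, leaving many OTUs as unclassified Bacteria.

Assign each reference copy to its clade on a protein tree, then prefix every rank through genus, following `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;`. Classify against this file, so that votes pool by clade, and report the clade with the deepest supported taxon. Check accuracy on held-out references, because extra assignments could be wrong.

Cluster with OptiClust, starting at 97%. Greedy clustering can merge distinct sequences, blurring both the names and your straw effect.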